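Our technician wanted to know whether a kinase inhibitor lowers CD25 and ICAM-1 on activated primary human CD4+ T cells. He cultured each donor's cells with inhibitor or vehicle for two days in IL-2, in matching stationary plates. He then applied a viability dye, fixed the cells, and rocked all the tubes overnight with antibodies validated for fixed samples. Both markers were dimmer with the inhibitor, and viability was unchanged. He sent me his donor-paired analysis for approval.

His analysis is appropriate. Rocking deserves attention when living, activated CD4+ cells are kept moving for days to limit contact. Under those conditions, surface CD25 and ICAM-1 can fall even with IL-2 in the medium, and the shift can be mistaken for an effect of treatment or of lost contact alone. Not every lab sees the same pattern, so anyone culturing that way should check it with untreated moving and stationary wells.

These cells, however, were fixed before they reached the rocker. They could no longer change their activation state, and every tube received the same staining procedure. The living cultures differed only in whether they received the inhibitor, so an extra agitation control would add nothing.

He should go ahead with log2(inhibitor intensity / vehicle intensity) for each donor and marker, gating on single cells that were alive at fixation, and report the mean with its confidence interval. I approved his reading that the inhibitor lowered both markers under these culture conditions.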